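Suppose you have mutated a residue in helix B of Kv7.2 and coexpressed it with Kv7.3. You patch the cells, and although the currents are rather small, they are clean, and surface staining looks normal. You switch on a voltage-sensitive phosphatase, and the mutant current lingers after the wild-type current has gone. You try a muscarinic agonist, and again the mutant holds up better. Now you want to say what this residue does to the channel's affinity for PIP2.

Those small currents, with normal surface staining, are what should catch your eye. The channels are in the membrane, so why are they passing so little current? Perhaps resting PIP2 is not enough for them. A channel can need more lipid and also react slowly when you remove it. That one delay would affect both of your assays, so their agreement settles nothing.

Give the cells more PIP2 by coexpressing PIP5K, with channel DNA and subunit ratio unchanged. Measure pA/pF at +40 mV and divide the mean with kinase by the mean without. Expect wild-type heteromers to gain roughly half again. If your mutant gains severalfold and catches up, its apparent affinity is lower, the opposite of your first impression. If it only partly catches up, other defects remain possible.

Then report decay and recovery half-times as kinetic properties, and do not turn their ratio into a dissociation constant. The evidence for this reversal is slim, and slow lipid exchange is still a hypothesis, so test your conclusion by applying graded diC8-PIP2 to excised patches.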